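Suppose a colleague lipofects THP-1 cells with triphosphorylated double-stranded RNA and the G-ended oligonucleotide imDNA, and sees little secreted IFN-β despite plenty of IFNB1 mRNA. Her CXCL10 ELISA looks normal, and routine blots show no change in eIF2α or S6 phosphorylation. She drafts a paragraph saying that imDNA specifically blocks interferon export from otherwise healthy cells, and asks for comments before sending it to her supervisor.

The draft rests on controls that all miss what imDNA does in these cells. It shuts down global translation and lowers viability, by a route still unknown. IFNB1 mRNA remains present but is poorly translated, whereas CXCL10 mRNA stays on polysomes and its product keeps appearing. Steady eIF2α and S6 phosphorylation does not rule this out.

She should repeat the transfection with two additions. One is a viability measurement, for example MTT at 20 hours. The other, prompted by the gap between message and protein, is direct labelling of new protein. At 6 hours, cells receive 1 µg/ml puromycin for 10 minutes, and an anti-puromycin blot is judged against total protein staining. RNA plus imDNA should run beside RNA plus a T-ended control, untreated cells and a cycloheximide sample.

An export defect becomes worth pursuing only if labelling and viability are both normal. Until she has those results, she should remove "specifically", "export" and "healthy", and report only reduced IFN-β secretion.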